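It is easy to reject an HIV envelope protein as poorly expressed after one weak antibody stain. The cells may actually be rich in it, with a nearby sugar chain denying the antibody access. Staining a different part of the protein corrects the impression.

It is just as easy to call a genetic label inaccurate when the labelled neurons fail to stain for their expected enzyme, nitric oxide synthase. Standard fixation probably conceals the enzyme's antibody sites, and lighter fixation brings more cells into view. Both errors come from treating a failure of access as evidence of absence.

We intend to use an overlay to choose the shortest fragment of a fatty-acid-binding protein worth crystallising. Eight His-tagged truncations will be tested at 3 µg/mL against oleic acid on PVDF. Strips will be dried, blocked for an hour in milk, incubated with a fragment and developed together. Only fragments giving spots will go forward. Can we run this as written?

The selection rests on negative results from a surface coated in advance. Each fragment needs access to the lipid, as an antibody does to its site, and milk proteins that get there first may deny it. That account is still a proposal, but pre-blocking can make fatty acid spots weak and inconsistent. We could reject a functional fragment and place the domain boundary wrongly.

Because we supply the suspected covering ourselves, we can let the fragments compete with it from the start. Replace the separate block as follows.

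1. Dry the spotted strips for 30–60 minutes.
2. Prepare fresh 5% skimmed milk in PBS with 0.1% Tween 20.
3. Mix each fragment into a separate portion at 3 µg/mL, including full-length protein as a control.
4. Place the dry strips directly in these mixtures, and let them block and bind together for 1.5 hours at room temperature before washing.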